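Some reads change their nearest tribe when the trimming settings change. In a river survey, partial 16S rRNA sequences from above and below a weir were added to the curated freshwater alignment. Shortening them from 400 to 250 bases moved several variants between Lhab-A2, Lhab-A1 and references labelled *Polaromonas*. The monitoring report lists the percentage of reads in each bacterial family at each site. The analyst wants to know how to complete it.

Such shifts arise because close relatives differ at only a few 16S positions. Trimming removes some of those positions, and a different reference becomes the nearest match. Small errors in the reference alignment can also tip the balance.

This causes trouble when a result depends on separating neighbouring genera. Lhab-A2, for instance, appears to hold both *Limnohabitans* and relatives of *Polaromonas*. A count of either genus would call for realigning references with the reads, including all nearby genera, and comparing trees across lengths.

This report, however, counts families. All the labels involved lie within Comamonadaceae in this database, so a read contributes to the same total whichever one it receives. Keep the curated alignment and finish in the normal way.

1. Choose one trimming setting from the read quality profiles and apply it to every sample, so that the sites are comparable.
2. Denoise the reads, remove chimeras, and inspect the extraction blanks for contamination.
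3. Classify the variants against the existing references, using the pipeline's usual confidence threshold and a single database release.
4. Remove chloroplast, mitochondrial and other nonbacterial sequences. Keep bacterial reads without a confident family as an unclassified category.
5. Sum the counts by family. The variants that moved between these labels all go under Comamonadaceae.
6. Divide each family's count by the sample's total retained bacterial reads and multiply by 100. Summarise any replicates for each site, showing their spread.
7. Record the region, trimming length, threshold and database release, since family names can differ among taxonomies.

Present the values as shares of reads, and keep the accompanying discussion at the same rank as the table. The movement between tribes needs no repair for this purpose, and the comparison above and below the weir can proceed.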